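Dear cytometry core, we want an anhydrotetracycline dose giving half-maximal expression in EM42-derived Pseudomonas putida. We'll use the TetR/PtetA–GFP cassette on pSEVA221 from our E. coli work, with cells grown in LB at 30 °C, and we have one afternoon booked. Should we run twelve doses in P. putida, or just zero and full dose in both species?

Your dose series presumes that a switch stays shut in a new host. Things labelled inactive often retain enough activity to matter. One "kinase-dead" mutant of the enzyme LKB1 still restores gene expression in cells lacking the enzyme, probably through residual activity. Your zero-dose sample is similarly unproven, and a flat curve might persuade you that you need more inducer.

Take the second option. This cassette can be virtually always on in your lineage, for unknown reasons, leaving no half-maximal dose to find. Other labs do get induction from Tet designs, so yours needs testing.

Bring empty-vector cells too. We'll sample at zero, one and two hours, with and without 0.5 µM inducer, and calculate (induced − empty)/(uninduced − empty) from medians. Titrate only if the peaks separate. If they overlap and are bright, change or retune the regulator.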